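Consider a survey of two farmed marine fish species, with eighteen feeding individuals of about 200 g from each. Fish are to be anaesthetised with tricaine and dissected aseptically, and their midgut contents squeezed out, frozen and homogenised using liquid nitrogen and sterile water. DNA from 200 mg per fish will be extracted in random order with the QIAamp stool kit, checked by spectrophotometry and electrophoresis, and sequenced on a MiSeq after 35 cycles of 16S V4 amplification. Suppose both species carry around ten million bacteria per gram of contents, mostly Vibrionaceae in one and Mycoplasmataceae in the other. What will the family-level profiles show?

Let's start with what enters the tube. At ten million bacteria per gram, 200 mg holds about two million cells, or somewhat fewer after dilution with water. If we recover roughly a tenth of their DNA and amplify a few percent of the eluate, we still have thousands of genomes per reaction. Thirty-five cycles will reveal reagent contaminants, but these typically contribute roughly tens to hundreds of copies, so they should remain a minority.

Next we ask whether either family gets left behind. Squeezing leaves some mucosal bacteria, but our stated populations are already in the contents. Mycoplasmas have no wall and may burst on freezing or in water, which would matter if we pelleted the cells and discarded the liquid. Here we extract the homogenate, so released DNA comes along. Vibrios also lyse readily, and the stool kit removes most inhibitors. Standard V4 primers generally amplify both families. Vibrios carry around ten 16S copies against one or two in mycoplasmas, so percentages will shift, although reversing the ranking would require a substantial high-copy minority.

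Finally, we have DNA from the fish and its feed, which means that spectrophotometry and gels say little about bacterial yield. Plant ingredients can supply many chloroplast and mitochondrial reads, but we can identify and remove those, mainly at the cost of depth. Bacterial DNA in the feed would survive that filter, but it would have to rival ten million cells per gram after processing and digestion, and nothing given points to such a heavily loaded diet.

We should therefore see profiles dominated by Vibrionaceae in one species and Mycoplasmataceae in the other, with variation among fish and a tail of minor families. We would filter host and organelle reads, sequence an extraction blank and some feed to interpret that tail, and read the percentages as shares of 16S copies.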